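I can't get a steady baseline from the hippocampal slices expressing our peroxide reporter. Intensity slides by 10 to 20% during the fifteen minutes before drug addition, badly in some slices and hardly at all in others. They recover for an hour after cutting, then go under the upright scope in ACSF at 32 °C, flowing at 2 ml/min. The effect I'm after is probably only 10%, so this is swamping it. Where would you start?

I'd start with slice movement and focus drift, given the variation between slices. Replay a bad baseline for shifting landmarks, and next time see whether refocusing restores the intensity.

1. If it does, use a snug harp, steady the flow and temperature, and allow 20 to 30 minutes in the chamber before recording. Register small z-stacks if drift remains.
2. Close the shutter for five minutes. If the decline pauses, it's bleaching, so reduce power and image every 30 seconds.
3. If it continues in darkness with stable focus, suspect pH or slice recovery. Keep the ACSF well carbogenated, recover for 90 minutes and image below the damaged surface.

Aim for under 2% drift over ten minutes before dosing, and interleave vehicle slices. A peroxide-insensitive reporter control helps exclude pH effects.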